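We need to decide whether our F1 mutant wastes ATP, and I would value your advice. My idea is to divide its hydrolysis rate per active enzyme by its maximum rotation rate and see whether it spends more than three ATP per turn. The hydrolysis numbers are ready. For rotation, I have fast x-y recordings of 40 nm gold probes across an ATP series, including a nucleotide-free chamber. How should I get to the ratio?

Secure the denominator first, since an underestimated speed would mimic wasted ATP. Choosing tidy orbits can favor a slow minority despite convincing kinetics, while angle tracking misses revolutions in messy ones.

Instead, Fourier transform x + iy for every single probe to obtain forward and backward power, F and R. Leaving out drift, keep probes with sum(F − R)/sum(F + R) of 0.15 or more, provided almost no nucleotide-free probes qualify. Read each speed from the Gaussian-fitted center of F − R. Fit Vmax to the concentration means, and only then calculate ATP per turn.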